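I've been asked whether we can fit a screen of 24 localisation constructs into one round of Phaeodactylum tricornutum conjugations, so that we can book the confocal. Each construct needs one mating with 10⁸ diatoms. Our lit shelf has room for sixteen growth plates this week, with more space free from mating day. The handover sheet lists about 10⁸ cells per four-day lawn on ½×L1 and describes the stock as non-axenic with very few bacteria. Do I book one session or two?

The growth plates contain no LB, so the harvest on that sheet is probably lower than it needs to be. Taking it at face value, I would get sixteen matings and book two sessions.

On ½×L1 agar with 5% LB, I can expect around 2 × 10⁸ cells per lawn. The 2.4 × 10⁹ cells I need would then come from twelve plates. Each mating should also yield about twice as many exconjugants from the same input, which gives me more clones to image. I might worry about feeding the bacteria, but both gains hold when their numbers start low.

I'll pour agar with 50 mL LB per litre and grow fourteen lawns for four days at 18°C under lights. The last two spaces go to plain plates, since support for the effect is slim and I want my own comparison at equal cell numbers. At harvest I'll check for overgrowth, adjust to 5 × 10⁸ cells/mL and use 200 µL per construct.

I'll reserve one session and confirm it when colonies appear.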